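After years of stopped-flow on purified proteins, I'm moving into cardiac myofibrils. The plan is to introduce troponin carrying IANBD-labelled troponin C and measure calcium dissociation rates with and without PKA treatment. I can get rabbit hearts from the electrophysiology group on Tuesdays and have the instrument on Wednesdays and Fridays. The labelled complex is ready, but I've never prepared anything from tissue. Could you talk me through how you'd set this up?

I'd make myofibrils on Tuesday, exchange overnight on Wednesday, wash and treat with PKA on Thursday, and measure on Friday. Use Wednesday's slot to establish settings with the labelled complex alone.

- Collect the heart into ice-cold saline, asking for one without drugs, dyes or collagenase. Trim away fat, atria and vessels, and mince the ventricle.
- Homogenise in short bursts in ten volumes of cold 75 mM KCl, 20 mM MOPS, 2 mM MgCl2 and 2 mM EGTA, pH 7.0, with DTT and protease inhibitors. Pellet at 1,500 g, wash twice with 1% Triton X-100, then three times without. You want a pale pellet and thin, striated fragments under the microscope. Store spare material in 50% glycerol at −20 °C.
- Exchange with 10 to 20 µM complex at 4 °C in the dark, then wash until the supernatant barely fluoresces. Keep this step ATP-free, since kinases retained from fresh tissue may phosphorylate the incoming troponin I even in the cold.
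- Split the batch and incubate with or without PKA catalytic subunit, starting around 500 U/mL for 45 minutes at room temperature in relaxing buffer with MgATP. Wash out ATP and then EGTA before adding calcium, or the myofibrils will contract irreversibly.
- Filter through 70 to 100 µm mesh. At 15 °C, mix roughly 0.5 mg/mL myofibrils in 200 µM calcium with well-buffered 10 mM EGTA. Excite near 470 nm, collect above 510 nm, and average five to ten shots, resuspending often.

Expect rates of tens per second. The main change from purified protein is scattering and settling, so record shots against calcium buffer and with unlabelled myofibrils. These are rigor measurements, in which attached crossbridges slow calcium release.

PKA should speed dissociation, but check phosphorylation in both tubes by Phos-tag or a phospho-troponin I blot before trusting a null result. If the control is already well phosphorylated, try lambda phosphatase after exchange (3,000 U/mL for an hour at room temperature, with 1 mM MnCl2 and no EGTA or ATP), washing it out just before the split. PKA also phosphorylates myosin-binding protein C and titin, so to isolate troponin's contribution, phosphorylate the complex before exchange instead. Treat the first heart as practice, then aim for paired measurements from four or five.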